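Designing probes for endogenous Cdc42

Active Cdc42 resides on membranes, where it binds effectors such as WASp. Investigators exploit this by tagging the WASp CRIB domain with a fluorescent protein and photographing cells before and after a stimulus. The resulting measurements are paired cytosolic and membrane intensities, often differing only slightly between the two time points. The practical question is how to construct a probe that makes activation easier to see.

These intensity changes occur because newly activated Cdc42 captures probe from a cytosolic reserve. A useful probe must therefore remain largely off the membrane until stimulation, and added avidity can undermine that requirement. Two WASp CRIBs in immediate succession localize to the plasma membrane of resting HeLa cells, even when driven by a weak promoter. Such a rim is not reliable evidence of activity. The observation is qualitative and confined to one construct, which makes testing your own design essential.

Prepare three formats: a single-domain fusion, two domains separated by the fluorescent protein, and one domain attached to dimericTomato. The last two partly avert premature membrane binding and relocate further than the first. Examine each at rest, with free fluorescent protein for comparison, and discard those with a conspicuous rim.

Next, at low probe expression, recruit the ITSN1 catalytic region with rapamycin and image for roughly five minutes. Score background-corrected cytosolic loss as 100 × (1 − after/before), and confirm membrane gain and specificity. Expect the dimer to respond most, losing just under a third. Reassess whenever the linker, tag or cell type changes.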